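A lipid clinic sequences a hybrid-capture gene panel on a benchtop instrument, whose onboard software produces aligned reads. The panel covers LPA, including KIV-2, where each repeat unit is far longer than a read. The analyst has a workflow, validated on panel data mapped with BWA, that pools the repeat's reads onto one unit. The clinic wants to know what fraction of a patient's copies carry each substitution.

Capture collects fragments from both KIV-2 and similar kringles. The genome aligner then assigns their reads to locations, and extraction keeps those placed within the repeat.

At one position, let V be the number of true repeat reads with the variant and R the number without it. Suppose the aligner retains proportions a and b of these and admits C foreign reads, of which D show the variant base. The observed fraction is

f = (aV + D)/(aV + bR + C).

The desired fraction is V/(V + R). With V = 0, a couple of foreign variant reads per hundred can exceed a 1% calling threshold. With small a, a real variant disappears.

All of a, b, C, and D are set before single-unit realignment. Validation therefore applies only to the upstream pipeline that produced them.

Accordingly, take all the instrument's raw reads, map them to the whole genome with the validated aligner, version, options, and reference, and then extract and realign. The derivation does not predict the error's size on this instrument. Use onboard alignments only if samples processed both ways give matching calls.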